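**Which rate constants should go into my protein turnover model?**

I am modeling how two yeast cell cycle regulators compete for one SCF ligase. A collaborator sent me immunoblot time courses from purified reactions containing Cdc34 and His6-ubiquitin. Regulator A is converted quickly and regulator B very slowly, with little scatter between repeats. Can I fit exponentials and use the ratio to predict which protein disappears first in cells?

**Best answer:** Ask for one more experiment before fixing that ratio. B may be slow because of the His6 on the ubiquitin, which can penalize one substrate and spare another. Such a penalty does not cancel in a ratio, and it repeats faithfully, so your model could predict a delay that the reagent created.

Have your collaborator run A and B with both untagged and His6-ubiquitin, at matched concentrations and with otherwise identical mixtures. From unsaturated substrate blots, calculate conversion as 1 − U(t)/U(0), where U is the unmodified signal. Take the early slope and subtract the slope without ligase.

Selective recovery of B means the old ratio was biased. A similar rise in both points to a general problem with the tag or stock. If nothing changes, check B's folding, priming, ligase binding and E2 preference.

Use the untagged rates in your model. Support for the tag effect is sparse and qualitative, so no correction factor exists. You will also need cellular half-lives, since modification in vitro does not establish turnover in cells.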